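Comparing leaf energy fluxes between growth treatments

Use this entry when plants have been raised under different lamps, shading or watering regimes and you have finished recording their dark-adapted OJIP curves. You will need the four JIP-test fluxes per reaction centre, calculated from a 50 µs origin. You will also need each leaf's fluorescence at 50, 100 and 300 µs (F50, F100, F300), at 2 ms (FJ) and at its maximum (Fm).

1. Calculate W = (F100 − F50)/(FJ − F50) to measure the actual early rise.
2. Calculate WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5), because standard fluxes assume this rise, which describes unconnected photosystems.
3. Quantify the departure as C = (WE − W)/[VJ × W × (1 − WE)], where VJ = (FJ − F50)/(Fm − F50).
4. Multiply each leaf's fluxes by its own 1 + C. Connectivity depresses the estimates, and treatments can change it enough to fake or invert an effect.
5. Test and report both sets, noting disagreements, because the correction relies on a debated model.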